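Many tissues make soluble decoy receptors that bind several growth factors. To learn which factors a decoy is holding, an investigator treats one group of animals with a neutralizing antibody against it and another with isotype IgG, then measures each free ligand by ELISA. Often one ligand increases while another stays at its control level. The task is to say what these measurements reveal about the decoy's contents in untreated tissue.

An unchanged level cannot be interpreted until you know that the antibody releases that ligand. Ignoring turnover, the increase is roughly the bound pool multiplied by the fraction displaced. An antibody can free one ligand and leave another attached, even at overlapping sites, so a large pool may produce no increase.

Measure release separately for each ligand.

1. Coat a plate with recombinant receptor and block it.
2. Load the ligand, starting with 2 ng/ml for two hours at room temperature. The order is essential, because adding antibody first tests only prevention of binding.
3. Incubate for about six hours with ligand alone, ligand plus isotype IgG, or ligand plus neutralizing antibody. Hold ligand constant and titrate antibody around the expected tissue exposure.
4. Wash, then detect retained ligand with biotinylated anti-ligand antibody and streptavidin-HRP. Require a clear, unsaturated signal.
5. Subtract background and calculate the fraction displaced as 1 − (antibody signal / isotype signal).

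Next, validate each ELISA. Antibody spiked into the standards should leave the curve unchanged. Excess receptor should push the signal toward background, leaving a free fraction near Kd / (Kd + R), where R is the molar concentration of receptor sites. Neither check demonstrates release.

Now return to the tissue. A displaced ligand that rises was probably sequestered, although its pool size remains unknown. A displaced ligand that stays flat may have a small pool or be cleared rapidly. If displacement failed or was never tested, a flat level is inconclusive. For a resistant ligand, use a validated displacer, measure complexes directly, or deplete the receptor. Genetic removal needs no displacement test.

Evidence for selective release is limited to one antibody on immobilized receptor, and its extent in tissue is unknown, so test the combination you actually use.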